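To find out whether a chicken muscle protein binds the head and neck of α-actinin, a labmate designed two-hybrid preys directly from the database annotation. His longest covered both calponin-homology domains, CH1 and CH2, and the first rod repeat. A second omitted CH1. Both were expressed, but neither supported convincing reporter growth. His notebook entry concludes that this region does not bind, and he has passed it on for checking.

That conclusion needs another construct. Both preys preserve CH2, so any inhibitor within it would silence both. In the related β-spectrins, deleting CH2's first helix along with CH1 can turn marginal binding into strong binding. He should locate that helix on a structure, remove it from his shorter prey, and compare the two versions across 0–200 mM 3-aminotriazole, including low concentrations. The evidence comes from spectrins, so this cut is a hedge alongside the intact domains. Any new signal needs checking with bait point mutants, because cut folds can be sticky.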